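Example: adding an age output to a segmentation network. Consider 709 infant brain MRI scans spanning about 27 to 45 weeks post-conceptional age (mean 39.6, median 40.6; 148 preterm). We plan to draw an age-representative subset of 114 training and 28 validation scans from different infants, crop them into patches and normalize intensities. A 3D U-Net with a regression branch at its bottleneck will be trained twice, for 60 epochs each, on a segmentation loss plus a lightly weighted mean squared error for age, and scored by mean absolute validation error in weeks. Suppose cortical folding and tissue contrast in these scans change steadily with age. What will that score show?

The ages are bunched near term, and a representative validation set inherits that bunching. Consider a model that ignores the image and always answers 40.6 weeks. If roughly four fifths of scans lie an average of 1.3 weeks from that value and the rest about 5 weeks away, its mean absolute error is roughly 2 weeks.

That sounds impressive across an 18-week range, and it is close to what a modestly successful network might achieve. Folding and contrast provide a real signal, but partial views and a lightly weighted age loss do not guarantee that the branch uses it. Only about six validation infants will be preterm, so large errors on them are diluted, and training twice adds no new infants.

The score will probably look good, but alone it will not show that the network reads age. Compare it with the constant prediction on the same 28 scans, report preterm errors separately, and plot predicted against true age. Real learning should clearly beat that baseline and track the youngest infants.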